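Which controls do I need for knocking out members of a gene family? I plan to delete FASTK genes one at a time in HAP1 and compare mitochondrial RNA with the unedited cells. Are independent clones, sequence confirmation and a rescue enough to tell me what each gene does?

Best answer: Those controls all share the parent's background, so they miss anything it already lacks. HAP1 can be missing FASTKD2 before editing, though this varies by laboratory. Targeting it might then remove nothing, while targeting a relative leaves two members absent.

Check every member in your own stock by RT-PCR and immunoblot beside an expressing line, such as 143B for FASTKD2. Change lines if your target is absent. If a paralog is absent, restore it or qualify your conclusions. Then remeasure the family in your clones, because one loss can raise or lower other members.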